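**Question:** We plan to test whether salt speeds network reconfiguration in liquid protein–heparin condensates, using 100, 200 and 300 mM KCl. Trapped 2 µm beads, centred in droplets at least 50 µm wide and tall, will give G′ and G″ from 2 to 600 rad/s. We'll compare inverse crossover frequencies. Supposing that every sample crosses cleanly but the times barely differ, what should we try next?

**Best answer:** Many would blame the droplet surface, but your beads will be small and far from it.

Before changing the experiment, ask whether the analysis has decided in advance that only one thing is happening. A lumped estimate can follow a side process while the data look perfectly orderly. Protein chemists see this when stabilising a floppy helix produces a big apparent gain in overall stability with little change in the core, probably because their two-state fit merges distinct unfolding events.

Your crossover presumes one relaxation, whereas condensates often show a fast conformational mode as well as a slow network mode. Mathematically, a fast-mode viscosity beyond roughly a quarter of the slow mode's puts the crossover time nearer the fast time. For illustration, with equal viscosities and a 10 ms fast mode, halving the network time from 200 to 100 ms moves the crossover time from about 11 to 12 ms. You would wrongly call salt ineffective.

So first refit the same spectra. Fit both moduli simultaneously to two Maxwell components, with nonnegative parameters, and test against one mode using residuals and an information criterion. If the slower time, τ₁, is poorly constrained, measure below 2 rad/s. Then plot τ₁ against salt with bootstrap intervals. If electrostatic contacts hold the network together, that is the time that should shorten.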